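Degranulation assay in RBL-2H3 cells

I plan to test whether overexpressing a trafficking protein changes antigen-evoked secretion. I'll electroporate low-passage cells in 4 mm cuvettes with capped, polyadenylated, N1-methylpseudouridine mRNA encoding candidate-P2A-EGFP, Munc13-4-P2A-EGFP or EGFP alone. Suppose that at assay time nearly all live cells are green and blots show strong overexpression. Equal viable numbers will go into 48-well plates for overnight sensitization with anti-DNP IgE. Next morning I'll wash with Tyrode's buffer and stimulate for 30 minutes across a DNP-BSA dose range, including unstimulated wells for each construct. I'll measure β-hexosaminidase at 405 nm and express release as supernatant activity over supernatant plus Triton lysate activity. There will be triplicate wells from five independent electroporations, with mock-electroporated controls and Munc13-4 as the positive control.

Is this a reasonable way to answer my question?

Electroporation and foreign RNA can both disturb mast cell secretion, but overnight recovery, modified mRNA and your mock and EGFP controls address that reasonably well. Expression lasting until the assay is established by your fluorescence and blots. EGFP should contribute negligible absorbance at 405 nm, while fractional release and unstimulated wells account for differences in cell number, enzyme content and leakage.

Could cells that missed the mRNA hide an effect? Every cell in the well contributes to release, so when only half express a construct, roughly half the effect is lost and enrichment becomes worthwhile. Here nearly all live cells are green at assay time, so there is little dilution and nothing to gain from sorting or selection.

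A consistent shift from the EGFP dose curve across five electroporations, beyond any change in unstimulated release, would show that overexpressing this construct alters antigen-evoked secretion. It would not identify the step affected or show that the endogenous protein is required. An unchanged curve alongside clear enhancement by Munc13-4 would mean no detectable effect under these conditions. Either reading applies to the protein as expressed, with its short P2A tail. That tail matters for proteins needing a native C terminus, but nothing you describe indicates such a need.

This is a reasonable way to answer your question, and I would go ahead as planned.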